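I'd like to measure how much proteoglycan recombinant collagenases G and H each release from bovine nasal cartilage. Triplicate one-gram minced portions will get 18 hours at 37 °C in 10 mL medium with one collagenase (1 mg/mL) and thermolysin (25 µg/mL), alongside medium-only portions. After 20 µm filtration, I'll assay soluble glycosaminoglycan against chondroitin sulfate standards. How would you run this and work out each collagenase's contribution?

I'd add a thermolysin-only group before running this, because subtracting medium alone won't give you either collagenase's contribution.

My first thought is that 25 µg/mL looks minor beside 1 mg/mL of collagenase, so could it really matter? The glycosaminoglycan chains sit on aggrecan, whose core protein is readily cut by broad-specificity proteases such as thermolysin. A few cuts free large fragments that diffuse out of minced tissue, pass a 20 µm filter and count in your assay. With 18 hours at 37 °C, thermolysin could release much of the total while the collagen remains largely intact. G and H might then look alike simply because both digests contain it.

So I'd run six groups in triplicate: medium, thermolysin, G, H, G plus thermolysin, and H plus thermolysin. Randomise pooled mince among them and keep the medium serum-free, with matched calcium. Sample at about 2 and 6 hours too, since a plateau by 18 hours would hide differences. Then digest the residues with papain and express release as a percentage of total glycosaminoglycan, soluble plus residual.

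Each collagenase alone minus medium gives that preparation's own effect. Each combination minus thermolysin alone gives what the collagenase adds in your mixture. Those figures needn't agree, because loosening the collagen can improve protease access, while both enzymes draw on the same finite pool. If thermolysin alone releases nearly everything, use the earlier samples or lower its dose.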